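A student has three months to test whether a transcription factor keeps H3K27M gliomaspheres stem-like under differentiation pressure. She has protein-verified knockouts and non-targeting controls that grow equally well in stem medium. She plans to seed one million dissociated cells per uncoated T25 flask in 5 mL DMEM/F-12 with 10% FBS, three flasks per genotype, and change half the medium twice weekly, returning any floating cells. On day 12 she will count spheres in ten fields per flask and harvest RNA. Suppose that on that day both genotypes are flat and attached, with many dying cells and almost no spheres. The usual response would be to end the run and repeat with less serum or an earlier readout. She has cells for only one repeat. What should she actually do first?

Flattening and attachment are expected in 10% serum, and substantial death is plausible when gliomaspheres lose their growth factors. The question is whether that appearance means the experiment has failed. A failed knockout is unlikely given the protein verification, and equal growth in stem medium argues against a general fitness defect. Loss of spheres during feeding is also unlikely, because floating cells are returned.

The serum could be harsh enough to erase any genotype difference, which would favour a gentler repeat. However, sphere counts cannot establish that. Serum supplies attachment proteins even in uncoated flasks, so cells that retain self-renewal can lie flat. An earlier readout could be less informative still, since at 200,000 cells per mL early spheres may simply be aggregates.

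What remains open is that day 12 falls partway through selection. If the factor protects a stem-like minority, both cultures could look alike while the majority differentiates or dies, and diverge only as survivors expand. Regrowth is not assured, but harvesting everything would remove the chance to see it and commit the only repeat to a guess. Another two or three weeks costs little beyond medium and leaves about eight weeks.

She should therefore keep the run going and hold the repeat. One flask per genotype can be harvested on day 12, with some cells taken for RNA and equal numbers of viable cells replated at limiting dilution in stem medium as a preliminary test of self-renewal. The other two should stay on the same feeding schedule until about day 28 to 35, with weekly scoring for returning spheres or compact colonies. Confidence is high that this is the best first step, although whether the controls will recover better than the knockouts remains uncertain.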